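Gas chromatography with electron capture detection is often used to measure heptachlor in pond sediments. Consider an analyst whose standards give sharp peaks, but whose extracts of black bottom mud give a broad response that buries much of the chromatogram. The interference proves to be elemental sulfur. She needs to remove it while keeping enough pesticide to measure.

Whatever the detector, try coarse copper first. Copper's reputation for destroying heptachlor comes from fine powder, whereas 10–40 mesh granules should leave nearly nine tenths in a solvent standard. Switching to tetrabutylammonium sulfite adds labor without being gentler overall.

Activate high-purity granules with concentrated hydrochloric acid, and wash three times each in water (ultrapure), methanol and finally dichloromethane. Add half-teaspoon portions until tarnishing stops, refrigerate overnight, and top up if it resumes. Performance in mud extracts is unproven, so verify sulfur removal and recovery in a spiked extract.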